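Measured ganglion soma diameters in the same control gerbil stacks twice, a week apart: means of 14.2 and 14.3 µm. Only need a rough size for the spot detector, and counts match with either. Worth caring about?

No. A difference of 0.1 µm is less than 1%, smaller than a pixel in most confocal stacks and well within what you'd expect from placing the cell edges by hand. Your counts match with either value, which is the check that matters.

Set the detector to 14.2 µm, note it in your protocol, and use the same setting across the cohort. There's no need to measure them again.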